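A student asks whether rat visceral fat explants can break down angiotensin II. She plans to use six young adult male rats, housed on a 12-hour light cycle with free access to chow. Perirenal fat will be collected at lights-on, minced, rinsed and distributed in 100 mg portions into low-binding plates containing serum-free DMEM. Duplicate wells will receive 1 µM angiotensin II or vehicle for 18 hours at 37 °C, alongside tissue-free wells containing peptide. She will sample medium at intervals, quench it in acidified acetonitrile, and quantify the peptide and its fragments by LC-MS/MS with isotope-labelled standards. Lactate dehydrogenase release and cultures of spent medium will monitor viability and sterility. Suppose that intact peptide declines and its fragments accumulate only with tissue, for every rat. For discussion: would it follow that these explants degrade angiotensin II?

A peptide can vanish from medium without being cut, so we first need to consider sticking and uptake. Angiotensin II could adsorb to plastic, associate with the fat or enter cells on its receptors. Low-binding plates and tissue-free wells address the plastic, but the stronger argument is that fragments accumulate. Binding alone cannot make shorter peptides, and LC-MS/MS with labelled standards lets us identify them while correcting for ion suppression by material released from the tissue.

Could something else be doing the cutting? There is no serum to supply peptidases, and spontaneous breakdown over 18 hours would appear in the tissue-free wells. Microbes could arrive with the fat, but she cultures the spent medium to check. Acidified acetonitrile should stop cleavage after sampling. Adipose tissue can also make its own angiotensin peptides, but the vehicle wells reveal that background, which should be tiny beside a 1 µM dose.

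Mincing deserves more thought, because damaged cells leak peptidases and traces of blood can remain. Rinsing reduces both contributions, lactate dehydrogenase release flags substantial damage, and interval sampling shows whether cleavage begins early or only as the tissue deteriorates. We still could not assign the activity to adipocytes rather than vessels, stromal cells or released enzymes. However, her question concerns the explant as a whole, which includes all of these.

The dose is far above circulating concentrations, and she uses one depot from young males at one time of day. Those choices would limit claims about rates in living rats, but they do not undermine a demonstration that this tissue can cleave the peptide. Likewise, further breakdown of fragments might spoil a mass balance without reversing the finding.

I would go ahead as planned. If the viability and sterility checks are satisfactory, loss of intact peptide together with tissue-dependent fragment formation in every rat makes me confident that these explants degrade angiotensin II under these culture conditions. The risk that an artefact explains that whole pattern is low.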